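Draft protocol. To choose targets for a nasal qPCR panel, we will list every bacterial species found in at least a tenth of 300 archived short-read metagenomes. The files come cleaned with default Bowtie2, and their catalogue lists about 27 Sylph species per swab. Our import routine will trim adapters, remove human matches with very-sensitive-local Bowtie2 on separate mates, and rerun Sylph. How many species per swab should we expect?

Comments. The import routine repeats a purification with a broader definition of what is unwanted. A repeat sounds harmless, but a broader definition removes new material, and an inventory can lose any entry that was only just detectable.

The vulnerable entries here are scarce species. One that is widespread but never abundant could slip below your prevalence cut-off and be left off the panel. Some such entries may instead be artefacts of leftover human reads, so the longer list isn't necessarily the better one.

Expect roughly nine or ten species per swab. This second pass can remove about two-thirds of nasal Sylph richness with little change in composition, so establish its effect before ordering primers.

1. Prepare default end-to-end and sensitive unpaired versions against T2T-CHM13, retaining intact pairs.
2. Profile both alike, and list the candidates that qualify under only one.
3. For those candidates, align the discarded reads to both bacterial and human genomes.
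4. Favour targets with full-length bacterial matches spread across the genome, and treat better human matches as suggesting an artefact.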